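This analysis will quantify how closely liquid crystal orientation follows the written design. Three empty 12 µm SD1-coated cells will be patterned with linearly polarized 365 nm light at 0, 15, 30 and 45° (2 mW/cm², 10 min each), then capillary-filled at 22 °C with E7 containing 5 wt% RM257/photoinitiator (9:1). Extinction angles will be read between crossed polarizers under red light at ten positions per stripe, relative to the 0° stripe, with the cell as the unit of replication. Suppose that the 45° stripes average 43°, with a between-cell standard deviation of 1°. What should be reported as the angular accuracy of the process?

The measured rotation is 2° short of the design. Each stripe receives 1.2 J/cm², a reasonable dose for aligning SD1, and red readout light will neither rewrite the dye nor start polymerisation.

Filling at 22 °C means that the mixture flows as a nematic, which could leave an alignment bias. At roughly 0.1 mm/s, shear is tens per second and will temporarily orient the bulk. Once flow stops, however, a 12 µm layer relaxes in roughly a second or less. Surface anchoring, roughly 10⁻⁵ to 10⁻⁴ J/m², comfortably exceeds the elastic scale of about 10⁻⁶ J/m², and no network has formed to preserve the flow pattern. Gross distortion is therefore unlikely. Slight surface memory could contribute a degree or two, but that would properly belong to the error of this process. Uneven monomer concentration would mainly alter retardation, leaving the extinction direction unchanged.

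Using the 0° stripe as the reference cancels both mounting rotation and SD1's alignment perpendicular to the writing polarization. It also hides any common offset, so the result describes relative orientation.

The report should give a mean error of −2° at the 45° setting, relative to the 0° stripe, with a between-cell standard deviation of 1° (three cells). The 95% confidence interval is about −4.5° to +0.5°, so a systematic shortfall is not established. Agreement to about 2° on average is a fair summary for that setting, with the 15° and 30° errors reported alongside it.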